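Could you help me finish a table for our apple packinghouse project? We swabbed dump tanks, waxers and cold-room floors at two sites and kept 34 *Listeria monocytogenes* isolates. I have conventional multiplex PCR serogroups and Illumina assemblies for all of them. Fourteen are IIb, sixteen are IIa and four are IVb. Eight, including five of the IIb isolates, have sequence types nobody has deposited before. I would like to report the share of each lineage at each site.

Assign the eight new genotypes from their sequences before you calculate any shares. The usual conversion of IIb and IVb to lineage I, and IIa and IIc to lineage II, assumes that lineages III and IV are absent. Your PCR cannot establish that. In particular, some lineage III strains have ORF2819 and give a true IIb pattern however often you rerun them. Lineage III can be a substantial part of a packinghouse population, so the conversion could inflate lineage I at its expense.

Start by comparing the eight profiles with those in the Institut Pasteur MLST database. Six alleles in common with a member of an established clonal complex put an isolate in that complex, and normally in its lineage. Any profile at least two loci away from everything known is a singleton and must be placed on a tree. Your other 26 isolates need no tree, provided their types have known lineages.

For the singletons, call core-genome MLST alleles from your assemblies and from reference genomes covering all four lineages. Calculate pairwise allele differences and build a neighbor-joining tree. Accept a lineage only where an isolate falls clearly among its references, and leave doubtful placements unresolved.

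Next, set the assignments beside the serogroups. If a IIb isolate groups with lineage III, count it as lineage III, list the PCR pattern separately, and infer no serotype. In any draft circulated before then, label the pending IIb isolates "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)."

Finally, calculate the shares for each site, showing unresolved isolates as their own category. Don't move isolates to lineage III merely because they are new, since most IIb isolates do belong to lineage I. The mismatch is thinly documented, and your own comparison is the way to learn whether it affects these sites.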